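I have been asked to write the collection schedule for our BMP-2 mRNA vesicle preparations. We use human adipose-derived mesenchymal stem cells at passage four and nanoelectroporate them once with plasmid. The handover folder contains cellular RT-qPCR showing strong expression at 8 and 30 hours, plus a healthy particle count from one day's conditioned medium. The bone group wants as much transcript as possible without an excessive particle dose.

My first thought is to allow a day for packaging and export, but nothing in the folder measures export. Vesicle mRNA can peak as early as cellular mRNA, around 8 hours, and drop rapidly afterward. Particle release peaks later, around 12 hours, and poration boosts it even without plasmid. Both of our reassuring readouts could therefore persist after useful loading is over. I need cargo and particle measurements from the earliest hours.

I will collect and replace all the medium at 4, 8, 12, 16, 20, 24, 28 and 32 hours. Untreated cells will give me baseline release, and cells porated with buffer will show what the pulse alone does.

I will isolate small vesicles by size exclusion, since that is where I expect most full-length transcript. For each interval, I will count total particles, N, treat the RNA with DNase, and read total copies, M, from a synthetic BMP-2 mRNA curve. If M/N is high early, I must check reactions without reverse transcriptase before blaming leftover plasmid.

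Next I will tabulate yield, ΣM, and pooled loading, ΣM/ΣN, for every possible stop. The cutoff belongs where another interval brings many particles and few copies. I will pencil in 0–16 hours, which should catch both peaks, with something like one or two copies per vesicle as a loose expectation. If particle dose proves limiting, I will try ending at 8–12 hours. Either way, the early medium stays in.

Before handing over the pool, I need to confirm that its transcript is full length and that recipient cells make BMP-2 protein.

Why would loading shut down? Poration suppresses mTORC1 and activates autophagy, so recovery might end it. That link is unproven, but I can follow phospho-S6 and LC3-II in parallel wells. The timings also rest on thin evidence, and my sampling could miss a lag under 4 hours. I will remeasure if we change cells, cargo or pulses.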